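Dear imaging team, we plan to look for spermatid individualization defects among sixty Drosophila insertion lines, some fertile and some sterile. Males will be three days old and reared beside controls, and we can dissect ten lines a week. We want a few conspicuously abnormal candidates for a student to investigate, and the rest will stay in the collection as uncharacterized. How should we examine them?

Age differences could confuse such a survey, but your males are matched.

We also considered whether an intermediate marker would flatter the outcome, as when worm gonads stain strongly for an activated kinase although the pathway behaves as if weakened. In flies, fertile males with tidy actin cones and large bulges can have many failed cysts. Only electron microscopy of enclosure and cytoplasm removal supports a verdict of normal.

However, that trap requires someone to clear a line because it looks good. Your unselected lines remain uncharacterized, and finding conspicuous candidates is what the ordinary stain does well.

Go ahead with phalloidin on fixed testes. Compare each line with controls, and give your student those with the most scattered cones and the smallest or fewest bulges and waste bags.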